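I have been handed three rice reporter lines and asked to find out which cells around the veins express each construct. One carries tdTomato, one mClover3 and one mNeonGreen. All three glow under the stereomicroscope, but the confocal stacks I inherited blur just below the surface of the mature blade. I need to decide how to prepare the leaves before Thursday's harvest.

Ordinarily I would fix everything briefly and clear it in ClearSee, but that can leave transparent leaves with no signal. Survival depends on the protein and its fixation. My tdTomato needs only 1.5 hours in 4% formaldehyde under repeatedly cycled vacuum, as would mTurquoise2 or mKOκ. For mClover3, I must razor-scrape the adaxial surface first and extend that to three hours. I will image mNeonGreen scraped and alive, since neither scraping nor overnight fixation preserves it adequately. The evidence is qualitative, so I will first compare live and cleared pieces at matched settings and depth.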